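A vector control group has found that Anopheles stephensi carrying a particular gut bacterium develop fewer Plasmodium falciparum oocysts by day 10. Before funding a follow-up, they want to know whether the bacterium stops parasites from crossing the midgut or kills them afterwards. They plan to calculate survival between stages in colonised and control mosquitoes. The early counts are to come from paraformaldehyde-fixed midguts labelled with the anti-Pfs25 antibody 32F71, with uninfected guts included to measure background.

Begin by splitting known infected material, such as bloodmeal ookinetes, and comparing unfixed staining with staining after the planned fixation. Include uninfected material in both arms. The need for this follows from how a count arises.

Let N be the number of parasites present, p the probability of detecting each one and B the background objects. The expected count is C = pN + B. In an uninfected gut N is zero, so that control measures B and says nothing about p. Splitting an infected batch holds N roughly constant, so a difference in background-corrected counts exposes a difference in p.

For 32F71 on paraformaldehyde-fixed ookinetes, p is apparently near zero. An altered epitope is the likely but unproven reason, and fixed oocysts cannot be assumed to stain either. Since late survival is estimated as S = day 10 count / early oocyst count, missed early parasites inflate S or leave it undefined. Each stage therefore needs a preparation that keeps p high.

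1. Count bloodmeal stages in homogenate air-dried on coated slides, fixed in ice-cold acetone for two minutes and then stained.
2. Homogenising destroys position, so locate invaders in blood-filled guts taken at about 28–32 hours. Read complete, oriented series of 2 µm Giemsa sections at 400–1000×, allowing 300–400 per gut. Track parasites across sections, and score those not yet in the epithelium, those within it and oocysts separately.
3. Count early oocysts at 56–62 hours on intact, unfixed guts, using FITC-32F71 in PBS without detergent. Titrate, starting with 30 minutes at room temperature. Wash, mount in a known orientation and promptly image the green-rimmed basal bodies within containment.
4. Count oocysts conventionally on day 10 in the same cohorts, and calculate S from the group means.

Fewer early oocysts with unchanged S points to a block at or before crossing, which steps 1 and 2 help locate. Equal early counts with lower S points to later killing. An S well above one signals failed detection.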